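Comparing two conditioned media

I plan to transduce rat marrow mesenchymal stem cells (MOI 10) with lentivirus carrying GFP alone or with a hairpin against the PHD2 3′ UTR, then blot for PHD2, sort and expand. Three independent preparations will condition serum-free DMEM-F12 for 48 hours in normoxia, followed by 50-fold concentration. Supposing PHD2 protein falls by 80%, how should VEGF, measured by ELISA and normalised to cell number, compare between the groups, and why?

In normoxia, PHD2 is the main enzyme that hydroxylates HIF-1α, marking it for recognition by VHL and destruction by the proteasome. Removing 80% of PHD2 should let some HIF-1α escape, pair with HIF-1β and increase transcription of Vegfa. The secreted VEGF then accumulates over your 48 hours of conditioning.

Could the hairpin also lower PHD1 and PHD3, which act on the same pathway? That would require a good sequence match in their transcripts, but the family resemblance lies mainly in the catalytic coding region, and their 3′ UTRs have diverged. Their relatedness therefore gives no reason to expect silencing by this hairpin. PHD3, itself a HIF target, is more likely to rise and temper the response.

Expect more VEGF per cell in the knockdown medium than in the GFP control, because PHD2 loss stabilises HIF. A rough estimate is a rise of one and a half to a few fold above the cells' already appreciable basal secretion. Both media undergo the same 50-fold concentration, so that ratio should be preserved.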